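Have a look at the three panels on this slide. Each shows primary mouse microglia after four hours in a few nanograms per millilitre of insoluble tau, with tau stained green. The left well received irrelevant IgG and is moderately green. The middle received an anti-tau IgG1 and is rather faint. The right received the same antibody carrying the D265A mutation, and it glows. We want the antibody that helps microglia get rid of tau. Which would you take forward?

I would take the middle one. Think of a sink with the tap running: the water level also depends on the drain. Fcγ receptor engagement opens the lysosomal drain, leaving perhaps half as much tau. D265A prevents engagement, so complexes apparently keep arriving and back up, to around double. Therefore, divide each well's tau signal per viable cell by the isotype value, subtract that from one, and prefer the biggest answer. This picture rests on few antibodies, so check in your own cultures that blocking the receptors brings the green back.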